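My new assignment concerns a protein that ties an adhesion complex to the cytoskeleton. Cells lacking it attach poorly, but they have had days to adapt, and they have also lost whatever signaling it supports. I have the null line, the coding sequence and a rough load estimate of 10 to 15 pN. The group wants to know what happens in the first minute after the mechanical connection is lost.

My instinct is to insert PhoCl, since a covalent link will surely hold. Yet holding is only half the job, and pulling does not guarantee quick release of PhoCl or PhoCl2c, even at potentially damaging light levels.

Would noncovalent AsLOV2-Zdk2 be strong enough? The surviving fraction is exp(−t/lifetime), with dark lifetimes near 170 seconds at 11 pN and 75 seconds at 16 pN. At least two thirds should therefore outlast a 30-second pull in my range. Sustained loads near 20 pN would worry me.

I will split at an insertion-tolerant site, ending the first chain with mCherry–AsLOV2 and starting the second with Zdk2–YPet. The key choice is V416L, because faster variants can reconnect between pulses. Rescue in darkness must require both chains.

I will watch at 514 and 561 nm, avoid 488 nm, and stimulate repeatedly at 458 nm, initially around 3 mW/cm². Experience extends to just two proteins, so I need visible separation and an unresponsive light-insensitive control. If little happens, I will apply stress and reconsider the split site.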